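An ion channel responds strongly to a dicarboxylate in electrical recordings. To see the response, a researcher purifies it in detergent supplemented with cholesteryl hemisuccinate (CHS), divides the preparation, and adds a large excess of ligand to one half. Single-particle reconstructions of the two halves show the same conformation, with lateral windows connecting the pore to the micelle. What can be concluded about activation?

Repeat both structures with protein that has never met CHS before concluding anything about activation. The reason follows from simple competition, in which the fraction of sites holding ligand is

f = (L/K_L) / (1 + L/K_L + C/K_C).

Here L is the ligand concentration, C is the effective local CHS concentration, and each K is the corresponding dissociation constant. The experiment assumed that C/K_C was negligible. But micelles concentrate CHS, raising C, and its sterol can anchor in a window while its succinate binds the ligand's arginines, lowering K_C. If C/K_C greatly exceeds 1 + L/K_L, then f stays near zero in both halves. If bound CHS also favors lipid plugs, both will look blocked.

Setting C to zero removes that term, but perhaps only a minority of particles will unplug, and averaging would hide them. Therefore, classify both datasets equally thoroughly on pore and window density, with no symmetry imposed.

This competition is inferred from overlapping sites and may not apply to your protein. If the new preparation behaves like the old one, investigate voltage and bilayers next.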